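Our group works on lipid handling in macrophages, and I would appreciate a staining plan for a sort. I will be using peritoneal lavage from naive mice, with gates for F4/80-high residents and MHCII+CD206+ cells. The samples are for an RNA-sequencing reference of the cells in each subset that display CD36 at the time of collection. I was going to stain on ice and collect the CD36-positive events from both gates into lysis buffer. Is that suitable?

Yes, stain on ice as you intended. CD36 causes trouble in these subsets when its brightness is used to rank fatty acid uptake, because MHCII+CD206+ cells have less on the surface than residents and nevertheless take up more BODIPY C16. Your samples are defined by displaying CD36 at collection. The antibody is serving as a sorting marker for exactly that property, so you have no need for an uptake assay.

1. Lavage with cold buffer and put the cells straight on ice. Keep animals separate, or make independent pools if you need more cells, so that you have biological replicates.

2. Filter and count the cells, then block Fc receptors in the cold.

3. Stain on ice, protected from light, with a viability dye and titrated antibodies to CD11b, F4/80, MHCII, CD206 and CD36. Include lineage markers to exclude other cells, particularly B cells, which also carry MHCII. Give CD36 a bright fluorochrome so that the dimmer subset is well resolved.

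4. Prepare single-colour controls and a tube containing everything except the CD36 antibody.

5. Wash twice in cold buffer and keep the sorter's sample chamber chilled. Avoid any warm incubation, since surface CD36 on the MHCII+ cells seems to rise within 20 minutes at 37 °C, and you want the cells as collected.

6. Gate live single cells, exclude the other lineages, and draw your two macrophage gates.

7. Set the CD36 boundary separately for each subset, using the tube that lacks the antibody, because their autofluorescence can differ.

8. Sort a small test fraction into buffer and rerun it to confirm purity.

9. Collect the CD36-positive cells from each gate into lysis buffer, freeze the lysates, and submit them for sequencing as the surface-CD36-positive fraction of each subset.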